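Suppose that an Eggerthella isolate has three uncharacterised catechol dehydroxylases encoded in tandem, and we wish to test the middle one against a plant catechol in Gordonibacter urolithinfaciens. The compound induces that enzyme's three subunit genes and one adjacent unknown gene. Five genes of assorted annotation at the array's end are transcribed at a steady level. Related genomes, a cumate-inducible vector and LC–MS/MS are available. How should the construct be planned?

The task requires cutting one unit out of a larger assembly whose members may share services. A functional unit can extend well beyond the genes named for the reaction, and its supporting members may be hard to identify from sequence. When they stay behind, the transferred protein may be made and still do nothing.

Here both the induced unknown and the five distant genes could be such support, probably for maturation or electron delivery. Omitting them risks a false negative, and a wrong assignment of substrate. This remains a suspicion for a new array, but it has a precedent. In Gordonibacter, dopamine dehydroxylase requires five accessory genes, including a helicase-domain gene and a hypothetical one, though it tolerates loss of its predicted anchor.

Begin, then, with all four induced genes, regardless of annotation. Add the block at the end, because tandem enzymes can share constitutive accessory genes that induction data miss, and compare the related genomes to decide where that block stops. Use this array's own set, since sets need not interchange: the catechin cluster's fails with the dopamine enzyme. If using cumate, confirm that the accessory genes are transcribed, and build a natively regulated benchmark. Once LC–MS/MS shows product, single deletions should reveal which genes this enzyme needs.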